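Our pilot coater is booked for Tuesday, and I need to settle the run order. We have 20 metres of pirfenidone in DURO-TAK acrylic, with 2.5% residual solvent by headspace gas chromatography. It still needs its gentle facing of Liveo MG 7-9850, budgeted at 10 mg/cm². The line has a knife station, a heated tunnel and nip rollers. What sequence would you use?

Redry the roll, knife freshly mixed silicone directly onto it, and cure them together in the tunnel. Joining finished layers at the nip risks a facing that stays behind on the wearer.

Your solvent level and thin coat both invite undercuring. Bring that 2.5% below 1%, and budget for 15–20 mg/cm², because 10 leaves no margin. Mix the parts 1:1, apply within 30 minutes, and allow 10 minutes at 100 °C. Settings may shift between coaters, so run a short length and check that it peels away intact before continuing.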